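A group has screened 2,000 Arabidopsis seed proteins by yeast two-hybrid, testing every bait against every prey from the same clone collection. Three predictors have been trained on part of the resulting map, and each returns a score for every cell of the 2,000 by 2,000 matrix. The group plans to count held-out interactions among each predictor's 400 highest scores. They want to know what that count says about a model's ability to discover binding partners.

Start from how the cells arise. N proteins give N self-pairs and N(N−1)/2 pairs of different proteins. Many proteins assemble with their own copies, whereas two arbitrary proteins rarely bind. With S and E positives respectively, the base rates are S/N and E/[N(N−1)/2]. Their ratio is S(N−1)/(2E), which can run into the tens.

Now let a fraction f of a top list be self-pairs, with precision a, and let the remainder have precision b. Then

overall precision = f × a + (1 − f) × b.

Partner discovery concerns only b. Because a tends to be much larger, a model can win just by raising f, and 2,000 self-pairs can fill 400 places five times over. A fresh assay obeys the same equation, since real homodimers confirm.

So count f for each predictor. Delete self-pairs from candidates and held-out positives, exclude training pairs, take a new top 400, and recompute precision and precision-recall area. Judge self-pairs separately against random and degree-ranked self-pairs. Only a lead that persists off the diagonal shows better partner finding. How much of it persists has to be measured.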